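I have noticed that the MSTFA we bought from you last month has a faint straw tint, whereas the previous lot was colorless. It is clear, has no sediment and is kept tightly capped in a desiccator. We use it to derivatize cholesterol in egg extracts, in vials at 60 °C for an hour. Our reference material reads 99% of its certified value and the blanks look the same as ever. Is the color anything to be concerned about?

No, a faint straw tint is nothing to worry about, and you can keep using the bottle. MSTFA normally ranges from colorless to pale yellow, and traces of colored impurities vary between lots without affecting its silylating strength.

Your own results are the best evidence. A reference material at 99% of its certified value shows that the method is working, and unchanged blanks show that the new lot adds nothing that interferes. There is no need to change your hour at 60 °C or use more reagent.

What usually spoils MSTFA is moisture, which can do so without changing the color. I would replace the bottle if you saw any of these signs:

- The liquid turns cloudy, forms a deposit or darkens markedly toward brown.
- A free cholesterol peak appears near the TMS ether, or the derivative's response falls against an underivatized internal standard such as 5α-cholestane.
- The reference material trends low or new peaks appear in the blanks, and fresh reagent corrects it.

Keeping it tightly capped in a desiccator is the right approach. If you also refrigerate it, let it reach room temperature before opening so that water doesn't condense inside. Note the tint, lot number and 99% result in your reagent log, and carry on with your egg extracts as usual.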